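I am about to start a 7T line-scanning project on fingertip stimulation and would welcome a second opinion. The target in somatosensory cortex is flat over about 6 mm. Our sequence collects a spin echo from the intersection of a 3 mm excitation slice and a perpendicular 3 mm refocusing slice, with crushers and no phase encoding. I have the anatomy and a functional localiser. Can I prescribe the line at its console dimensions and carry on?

Yes, prescribe it as planned. Console dimensions become badly misleading when a line is whatever remains between two thick saturation slabs. Their broad transitions leave neighbouring tissue partly unsuppressed, and the operator may have to close or even overlap the gap. Your line is selected by two thin intersecting slices. Only tissue experiencing both pulses forms the wanted echo, and the crushers dephase unwanted signal, so there is no saturation gap to tune.

Use the localiser to find the fingertip representation, and centre the intersection on the flat patch. Point the readout perpendicular to the cortical surface, leaving both slice thicknesses at 3 mm. Shim locally and set the transmit level for the target. Take the routine phase-encoded image of the line to confirm its placement, then turn encoding off for stimulation runs. Repeat that image afterwards to look for movement.

In your methods, give the cross-section as nominally 3 × 3 mm and describe the pulses. Your patch leaves reasonable room for ordinary slice-profile imperfections.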